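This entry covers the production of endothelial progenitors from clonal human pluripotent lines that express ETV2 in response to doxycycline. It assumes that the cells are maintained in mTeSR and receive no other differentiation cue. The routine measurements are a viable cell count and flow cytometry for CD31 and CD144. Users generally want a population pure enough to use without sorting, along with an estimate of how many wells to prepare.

1. Obtain plain DMEM/F12 and check that it is insulin-free, because insulin reduces purity. Omit ITS and standard B-27. Advanced DMEM/F12 contains insulin despite being called basal, and typically leaves most cells unconverted.
2. Seed single cells at 100,000–300,000 per cm² on Matrigel in mTeSR with 10 µM Y-27632. The sparse seeding of mesoderm protocols is unsuitable because numbers decline during induction.
3. Verify near confluence 24 hours later and rinse, so that maintenance medium does not carry over.
4. Feed plain DMEM/F12 containing 1 µg/mL doxycycline daily for three days. Add no serum or growth factors, since conversion needs neither.
5. Detach with Accutase at 72 hours and stain. Purity should exceed 95%, although this does not demonstrate maturity.
6. Size future batches using yield, which is viable harvest × double-positive fraction ÷ cells seeded, because there is no net growth.
7. Qualify each new clone at 1, 2 and 3 million cells per six-well well in three independent runs, since few lines have been tested.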